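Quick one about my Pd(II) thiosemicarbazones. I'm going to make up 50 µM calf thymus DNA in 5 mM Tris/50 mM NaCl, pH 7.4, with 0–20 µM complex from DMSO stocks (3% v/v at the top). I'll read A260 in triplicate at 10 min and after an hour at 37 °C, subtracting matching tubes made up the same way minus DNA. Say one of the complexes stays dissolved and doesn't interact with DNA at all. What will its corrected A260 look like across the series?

Let's write down what is in each pair of tubes. The sample contains DNA, complex, DMSO and buffer, and its blank contains the same things without DNA. If the complex stays dissolved and ignores DNA, the absorbances add, so subtraction removes both the complex's ultraviolet bands and the DMSO's contribution. Any slow hydrolysis or ligand exchange with Tris, chloride or DMSO should also cancel, because both tubes have the same composition and history.

What wouldn't cancel is an effect of DMSO on the DNA itself, since the blank has no DNA and the solvent rises along the series. To give appreciable hyperchromicity, it would have to start unstacking the bases. At 3%, we expect it to lower the melting temperature by roughly two degrees, while calf thymus DNA in this salt melts at around 75 to 80 °C. At 37 °C we remain far below that transition, and changing the duplex's conformation substantially takes much more DMSO. Any residual effect should be about the size of our pipetting scatter.

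We should also ask whether the total absorbance is high enough to spoil the subtraction. In a 1 cm cell, 50 µM DNA in nucleotides gives about 0.33. The complex at 20 µM might add roughly 0.2 to 0.8, and the DMSO a little more. That is within the linear range of an ordinary spectrophotometer, although the difference will be slightly noisier at the top. Since the tubes are made up to the same final DNA concentration, there is no dilution trend either.

So we expect a flat line from 0 to 20 µM, at the DNA-only value of about 0.33, or 0.66 if your concentration is in base pairs. It should look essentially the same at 10 minutes and after an hour at 37 °C.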